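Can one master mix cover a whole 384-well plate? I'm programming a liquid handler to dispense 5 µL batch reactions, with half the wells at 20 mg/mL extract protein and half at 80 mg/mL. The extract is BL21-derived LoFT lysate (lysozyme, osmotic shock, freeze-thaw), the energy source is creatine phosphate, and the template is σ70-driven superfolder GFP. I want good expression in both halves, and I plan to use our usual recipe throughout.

**Best answer:** You need two mixes, because the optimal nucleoside triphosphate (NTP) level climbs with extract concentration. On the standard recipe, your dense wells will yield about 80% less than the dilute ones. If dense lysate spends nucleotides faster, as seems likely, that would explain the loss. Doubling NTPs roughly triples the dense yield, but extra NTPs inhibit dilute wells. Program 1.0 mM each ATP and GTP and 0.67 mM each CTP and UTP for the 20 mg/mL half, and twice those amounts for the 80 mg/mL half.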